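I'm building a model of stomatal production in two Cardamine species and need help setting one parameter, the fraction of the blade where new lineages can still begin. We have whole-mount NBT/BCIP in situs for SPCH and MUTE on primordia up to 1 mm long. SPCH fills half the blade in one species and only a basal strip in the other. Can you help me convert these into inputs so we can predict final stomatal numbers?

Those fractions could make your model explain a species difference that comes from detection. If one species spreads its distal SPCH cells thinly, NBT/BCIP may miss them, making initiation seem to stop early and barely overlap MUTE.

Before fitting anything, remeasure both species by tyramide fluorescence. Separate DIG hybridizations for each gene are sufficient.

Quench and block the washed samples, then use mouse anti-DIG, a peroxidase-coupled secondary and Alexa Fluor 488 tyramide, with washes between. Choose conditions that give no sense signal. Give the tissue two days in ClearSee plus 1% Calcofluor White, and image whole blades by confocal microscopy, especially the parts that previously looked empty.

Locate each epidermal cell with clustered puncta. Plot its distance from the base over primordium length against primordium length over mature leaf length. Recalculate without any nondividing petiole, and take your parameter from those distributions at matched stages.

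Please don't simply stretch the old domains by a fixed amount. The effect is thinly documented and can differ between relatives, so check each species' new map against its old one.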